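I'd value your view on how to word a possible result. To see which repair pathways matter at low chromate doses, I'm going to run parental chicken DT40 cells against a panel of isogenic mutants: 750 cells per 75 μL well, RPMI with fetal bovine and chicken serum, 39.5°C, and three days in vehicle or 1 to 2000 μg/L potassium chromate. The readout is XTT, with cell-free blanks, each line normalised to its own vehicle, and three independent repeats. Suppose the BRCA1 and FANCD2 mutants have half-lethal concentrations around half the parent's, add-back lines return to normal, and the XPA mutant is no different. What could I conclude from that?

You could conclude that BRCA1 and FANCD2 each help DT40 cells tolerate chromate, while XPA is dispensable under these conditions. That points to homologous recombination and the Fanconi pathway, with no detectable need for nucleotide excision repair.

The add-backs are what persuade me, because they tie the sensitivity to the missing genes and exclude clonal quirks. I do wonder about growth rate, since repair mutants often divide more slowly. But each line has its own vehicle baseline, and with XTT in its linear range, fewer divisions in three days would tend to make a line look more resistant. That would, if anything, understate your difference. The pattern also makes biological sense, as both proteins help cells deal with damage that stalls or breaks replication forks.

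XTT reflects both growth arrest and death, so I'd call the values IC50s and quote the concentrations. I'd write: "Loss of BRCA1 or FANCD2, but not XPA, sensitised DT40 cells approximately twofold to three-day chromate exposure, and re-expression of the missing gene restored parental resistance."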